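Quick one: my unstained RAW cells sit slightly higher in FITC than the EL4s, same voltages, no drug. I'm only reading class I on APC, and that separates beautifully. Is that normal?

Yes, that's normal. RAW cells are larger and more granular than EL4s, and macrophages carry more flavins and other fluorescent material that shows up in FITC. Autofluorescence is much weaker in the red, so with clean APC separation there's nothing to fix.

Keep your settings and compare each line with its own unstained control. If you're reporting intensities, use the APC median minus that line's background. An Fc block, such as anti-CD16/32 for 10 minutes before staining, is worthwhile for RAW cells because they can bind antibody through Fc receptors, which an unstained tube won't reveal.

If you later add a dim marker, put it on a bright fluorophore away from FITC, and use matching unstained cells for any cell-based compensation controls.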